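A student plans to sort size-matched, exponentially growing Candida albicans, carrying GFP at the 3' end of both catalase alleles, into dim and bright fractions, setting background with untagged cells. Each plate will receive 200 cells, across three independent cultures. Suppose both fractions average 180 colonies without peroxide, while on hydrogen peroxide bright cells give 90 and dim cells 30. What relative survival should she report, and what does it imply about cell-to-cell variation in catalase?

The first thing I would consider is whether GFP impairs catalase, since both alleles are tagged and no native enzyme remains. However, she is comparing two fractions of the same tagged strain, and the untagged cells only set the fluorescence background. Partial impairment could shift the peroxide dose they tolerate and the size of the gap, but brighter cells would still carry more enzyme. The fusion would have to be almost inactive to break that link, and nothing here suggests it is.

The fractions could also differ in size or in how well they survive sorting. Size matching and exponential growth limit the first, while identical recovery without peroxide, 180 of 200, argues against the second. Plating efficiency therefore really does cancel.

She should report 50% survival for bright cells (90/180) and about 17% for dim cells (30/180), a threefold advantage at this dose. Pre-existing variation in catalase abundance among genetically identical cells therefore predicts which survive peroxide, consistent with catalase protecting them. Sorting alone does not show that catalase causes the whole difference, since other stress defences may vary with it.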